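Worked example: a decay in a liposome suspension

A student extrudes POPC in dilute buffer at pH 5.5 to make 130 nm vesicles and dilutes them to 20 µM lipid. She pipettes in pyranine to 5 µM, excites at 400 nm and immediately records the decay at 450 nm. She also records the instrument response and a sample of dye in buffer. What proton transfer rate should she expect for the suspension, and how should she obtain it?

She should expect the ordinary bulk rate, about 9 ns⁻¹. Transfer can fall to roughly half that when pyranine is sealed inside vesicles and the outside dye is removed, probably because the enclosed molecules interact with lipid present locally at tens of millimolar. Here the dye was added to finished vesicles. Being highly charged, it stays outside, where lipid is about a thousand times more dilute. She can therefore fit the initial decay as usual, accounting for the instrument response and starting from 9 ns⁻¹, with her buffer sample as the reference.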